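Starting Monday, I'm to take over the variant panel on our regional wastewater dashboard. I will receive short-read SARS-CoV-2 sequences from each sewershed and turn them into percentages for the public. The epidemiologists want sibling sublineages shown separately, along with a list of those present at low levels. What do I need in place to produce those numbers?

Above all, I need WEPP running on a complete, current, lineage-labeled mutation-annotated tree, so that I fit individual genomes before totaling lineages. Freyja's root barcodes would misdivide the siblings even in well-covered samples, with roughly five times the error on known short-read mixtures. They would also put false entries on my low-level list.

Why would siblings get confused? My best bet is that the genomes people shed differ from their lineage's root and carry some of a sibling's mutations. Do the false entries have the same source? They could, though overfitting is plausible too.

Just fitting a pile of genomes isn't sure to help, so I want the entire routine: mask poor bases, place reads by parsimony, gather about 5,000 candidates and fit their proportions. Then I merge those below 0.5%, refit and expand around the survivors, for ten rounds at most. Those defaults will do as a start.

Lineages outside the tree will stay invisible. I'll refresh it before each update and publish WEPP's lineage sums.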